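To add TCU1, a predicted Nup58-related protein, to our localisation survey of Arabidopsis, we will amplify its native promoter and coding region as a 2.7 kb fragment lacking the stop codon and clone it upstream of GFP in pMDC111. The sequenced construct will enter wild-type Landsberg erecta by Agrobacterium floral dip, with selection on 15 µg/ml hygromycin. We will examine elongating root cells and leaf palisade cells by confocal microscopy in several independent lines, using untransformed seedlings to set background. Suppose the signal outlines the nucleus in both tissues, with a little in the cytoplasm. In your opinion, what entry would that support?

The main thing I would weigh is whether GFP changes where the protein goes. A C-terminal tag could interfere with folding or with the coiled-coil contacts that Nup58 makes with its partners, and in wild-type plants the fusion must also compete with endogenous TCU1. To make your entry wrong, though, the tag would have to create a nuclear rim location that the native protein lacks. A fusion that fails to fold or assemble is much more likely to be diffuse, aggregated or degraded, and cleaved GFP would fill the nucleoplasm and cytoplasm. A clean outline in two tissues, just where a predicted nucleoporin belongs, argues that targeting is preserved. Complementing a tcu1 mutant would establish function, but your survey entry does not depend on that.

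The weak cytoplasmic signal deserves less weight. It could be an unassembled pool, a modest excess from the added gene copies or a little free GFP. The native promoter and independent lines make gross overexpression unlikely, while your untransformed seedlings account for autofluorescence, which matters most in the palisade cells. None of these sources would readily produce a consistent ring around the nucleus.

I would enter TCU1 as localising to the nuclear envelope, with a minor cytoplasmic signal, in elongating root cells and leaf palisade cells, based on a native-promoter C-terminal GFP fusion in Landsberg erecta. You can add that this is consistent with its predicted role as a Nup58-related nucleoporin. Residence in the pore complex itself remains an inference, since a confocal outline does not distinguish pores from the surrounding envelope, but the nuclear envelope entry is well supported by the experiment as planned.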